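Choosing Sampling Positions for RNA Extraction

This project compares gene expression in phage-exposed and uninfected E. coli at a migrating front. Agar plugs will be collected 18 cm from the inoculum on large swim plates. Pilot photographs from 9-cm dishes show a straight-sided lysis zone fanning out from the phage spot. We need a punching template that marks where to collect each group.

1. Do not project the pilot edges onto the template. Leftover attractant can draw the flanks together, so supposedly infected plugs could contain mostly uninfected cells.
2. Run a 24-cm pilot under mineral oil, with speed-stabilized hosts near a corner and phage 2 cm ahead, because closure needs room.
3. Image for about 48 hours and subtract consecutive frames to distinguish the front from later lysis.
4. Position plugs from each plate's latest images. If the flanks have rejoined, sample their cusp, where the narrow infection travels, and take controls well away from it.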